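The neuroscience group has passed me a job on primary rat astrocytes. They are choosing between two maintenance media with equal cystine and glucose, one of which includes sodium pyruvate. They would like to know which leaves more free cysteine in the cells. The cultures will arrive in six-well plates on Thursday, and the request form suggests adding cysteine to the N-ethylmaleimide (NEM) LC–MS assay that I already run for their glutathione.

I can keep NEM for glutathione, but it would mislead me here. Pyruvate stores cysteine as the thiazolidine 2MTDC, and trapping the free thiol empties that store. The media could look equivalent despite a real difference. My main samples must be NEM-free, and my readout will be 1DC and 3GC, which cysteine forms irreversibly with triose phosphates while the cells are alive.

I will request three sets of wells, for plain extracts, capped extracts and cell volumes. My capping solvent will be 80% methanol with 0.5 mM NEM and 2 mM ammonium formate at pH 7.

Beforehand, I need standards. I will give 2.5 mM labelled cysteine an hour at 37°C with 1 mM dihydroxyacetone phosphate, do likewise with glyceraldehyde-3-phosphate, and stop each reaction with ten volumes of capping solvent.

On Thursday, plates go on ice for two ice-cold saline washes. I will scrape each extraction well into 500 µL of either plain 80% methanol or capping solvent, clear it at 17,000 × g for five minutes at 4°C, and dry 350 µL under vacuum. Each residue gets 40 µL of 80% methanol per µL of cells, a vortex and another spin. Since my standards carry NEM, I must set aside material for 2MTDC before adding equal spikes.

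On HILIC, I will follow m/z 194.0482 for the conjugates and 247.0747 for Cys–NEM in positive mode, plus 190.0180 for 2MTDC in negative mode. Retention and fragmentation must match the standards, as carboxyethylcysteine shares the conjugates' mass. I will divide by the labelled peaks and then by the pyruvate-free control.

I will infer sequestration if conjugates drop, 2MTDC climbs and Cys–NEM holds, after excluding shifts in triose phosphates or export into spent medium. The indirect evidence from cancer lines may not transfer, so I will also test 50–800 µM cystine and 0.5 µM erastin, expecting a rise and a fall, respectively. My report will give relative, time-accumulated changes only.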